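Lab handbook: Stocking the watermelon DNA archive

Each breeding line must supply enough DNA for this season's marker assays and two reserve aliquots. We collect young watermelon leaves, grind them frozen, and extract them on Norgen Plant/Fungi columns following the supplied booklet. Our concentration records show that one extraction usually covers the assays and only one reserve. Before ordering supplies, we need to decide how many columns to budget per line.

Most people would divide the DNA required by the recorded yield and order a second column per line. However, those records reflect 65°C lysis, which can depress recovery from young watermelon leaves with this CTAB kit. Room-temperature lysis may supply about 50% more, perhaps because fewer contaminants dissolve and obstruct binding.

1. Divide about ten spare frozen powders into equal halves. Support for the change comes from a single laboratory, so confirm it before ordering.
2. Lyse one half at about 25°C and the other at 65°C, both for ten minutes. Keep all other steps identical to isolate the effect of temperature, and avoid chilling during lysis because CTAB can precipitate.
3. Measure yields by fluorometry and calculate exp(mean(ln(unheated yield / heated yield))). Paired ratios remove differences between leaves.
4. Look for A260/A230 near 2.0–2.2 and an intact gel band, because reserves must be usable.
5. If the gain holds, adopt unheated lysis. Divide the DNA required by the unheated yield and round up to budget columns, allowing spares for weak samples.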